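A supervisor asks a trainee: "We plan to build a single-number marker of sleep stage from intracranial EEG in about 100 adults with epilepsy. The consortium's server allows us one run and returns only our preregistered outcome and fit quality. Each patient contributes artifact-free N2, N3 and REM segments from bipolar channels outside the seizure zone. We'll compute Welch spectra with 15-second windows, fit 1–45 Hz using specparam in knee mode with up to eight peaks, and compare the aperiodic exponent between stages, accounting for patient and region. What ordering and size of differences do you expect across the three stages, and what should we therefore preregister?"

We start from the physiology. N3 is dominated by slow activity, REM has relatively more fast activity, and N2 lies between, so we expect overall spectral steepness to run N3 > N2 > REM. Excluding artifacts and the seizure zone limits contamination, accounting for patient and region handles electrode placement, and 15-second windows resolve 1 Hz comfortably. Spindles differ by stage, but eight peaks should accommodate them.

Now we write down what we would actually fit: aperiodic power proportional to 1/(k + f^χ). Here χ is the slope approached above the knee, so it tracks overall steepness only if the knee stays put. But sleep stage changes the signal's timescales. We expect slow waves to pull the N3 knee toward or below our 1 Hz boundary, while REM can retain a bend well inside the band.

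Let's try illustrative numbers. With χ = 3 and a knee at 1 Hz, the end-to-end log-log slope over 1–45 Hz has a magnitude of about 2.8. Moving the knee to 8 Hz makes it about 1.4. We have halved the steepness without changing the exponent at all. The two parameters also trade off during fitting, with a higher knee favoring a larger exponent, so REM could even come out highest. Fit quality could be excellent throughout, and our single run would return no knees to explain the result.

Since we want one number that separates stages, we should let it absorb the knee shift. A fixed-mode fit does that, at the cost of poorer fits to curved spectra and a purely descriptive interpretation.

The knee-mode exponent therefore carries a real risk of a null or reversed ordering. We should instead preregister the fixed-mode 1–45 Hz exponent, predicting N3 > N2 > REM, with N3 exceeding N2 by a few tenths and REM by roughly 0.5 to 1. Those sizes are educated guesses, so we make only the ordering confirmatory.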